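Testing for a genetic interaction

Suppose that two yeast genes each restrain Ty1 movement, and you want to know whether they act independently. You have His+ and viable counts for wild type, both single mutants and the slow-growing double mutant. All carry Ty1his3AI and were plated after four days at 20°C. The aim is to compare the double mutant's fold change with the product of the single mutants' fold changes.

First establish that the four rates are comparable. His+ frequency is not a permanent tally of insertions, and apparent rates can be about sixfold lower in early stationary phase than in mid-exponential growth. If only the double mutant was still growing on day four, timing alone could create or conceal an interaction. Saturating every strain need not cancel the bias.

Unless records show equivalent exponential harvests, repeat the assay:

1. Prepare cells at 30°C, then start independent 20°C cultures at 5,000 cells/mL.
2. Harvest each at a density that pilot curves place in mid-exponential phase, such as 10⁷ cells/mL.
3. Confirm similar doublings, using g = log2(final/initial viable density).
4. Plate immediately on histidine-free and rich media, because outgrowth progressively lowers the His+ fraction.
5. Estimate apparent rates, r, and compare the double mutant with the independent expectation, rA × rB / rWT.

The bias may vary with background, and its suspected cause, a fitness cost of Ty1 activity, is unproven. Confirm any interaction at a second harvest density.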